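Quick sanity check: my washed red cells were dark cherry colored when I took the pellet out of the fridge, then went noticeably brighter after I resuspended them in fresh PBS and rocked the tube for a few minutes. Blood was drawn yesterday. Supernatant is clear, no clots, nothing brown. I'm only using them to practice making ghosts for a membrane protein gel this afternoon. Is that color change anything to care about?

No, that's normal. Hemoglobin in a packed, poorly oxygenated pellet looks dark cherry, and rocking it in fresh PBS lets it pick up oxygen and turn bright red again. With day-old blood, a clear supernatant and nothing brown, your cells are fine for making ghosts.

For this afternoon, keep everything ice cold and lyse in 20 to 40 volumes of 5 mM sodium phosphate at pH 8, with protease inhibitors if you have them. Spin at about 20,000 g for 10 to 15 minutes and repeat until the ghosts are pale, usually three or four washes. Aspirate rather than pour, as the pellet is loose, and remove the small, tight button underneath, which carries white cell proteases that can chew up your bands.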